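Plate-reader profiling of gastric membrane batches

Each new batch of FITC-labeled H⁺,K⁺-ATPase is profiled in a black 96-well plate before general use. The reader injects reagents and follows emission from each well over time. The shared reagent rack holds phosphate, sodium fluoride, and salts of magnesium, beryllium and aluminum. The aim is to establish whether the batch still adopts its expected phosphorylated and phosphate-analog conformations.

1. Assign no conformational wells to aluminum fluoride. It can quench FITC nonspecifically and swamp the real signal, which is under 10%. Replicates only repeat the artifact, and unlabeled or fluoride-free wells miss it because each lacks dye or complex. Examine that state by radiolabeled antagonist binding.
2. Record baselines at 37 °C and pH 7.0 with 1 mM MgCl₂, using 495 nm excitation and 515 nm emission. Omit potassium, which promotes dephosphorylation.
3. Give reference wells 5 mM MgCl₂ and 5 mm-free phosphate stock to a final 5 mM, because true E2P anchors the comparison. They should brighten.
4. Give other wells 1 mM BeSO₄ plus 4 mM NaF, which should brighten them, or 5 mM MgCl₂ plus 10 mM NaF, which should dim them. Read for ten minutes, because magnesium fluoride acts slowly.
5. Compare 100 × (plateau − baseline)/baseline with the reference, using buffer-injected wells to correct for dilution and drift.
6. Test complete mixtures on free dye and denatured labeled membranes, checking pH because acid dims fluorescein. Lower aluminum doses are unvalidated, so admit one only if it fully inhibits and leaves both unchanged.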